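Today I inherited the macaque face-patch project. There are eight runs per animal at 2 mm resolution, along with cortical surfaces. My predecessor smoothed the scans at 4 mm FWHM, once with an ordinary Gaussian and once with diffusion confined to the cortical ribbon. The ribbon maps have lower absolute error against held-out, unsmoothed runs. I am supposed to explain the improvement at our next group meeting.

Macaque cortex is roughly as thick as one of these voxels, so the ribbon behaves like a sheet. In ideal geometry, a kernel two voxels wide averages about nine voxels in a sheet and 27 in a volume. That leaves about 1.7 times the noise standard deviation. My lower error could therefore just reflect gentler smoothing, and rechecking FWHM would not tell me.

I need to measure the averaging itself. I'll generate unit-variance white noise repeatedly on each animal's grid, apply the real resampling and smoothing, and take N = 1/variance across realizations at each gray matter voxel. Then I'll shrink the Gaussian until its median N equals the ribbon's. Scanner data have correlated noise, so I'll also compare actual residual variances.

That Gaussian and an unsmoothed analysis are my essential additions. With several more widths, I can plot error against N. Lower ribbon error at equal N would support an anatomical benefit. If neither smoother beats leaving the data alone, I'll say the ribbon degraded agreement less. For now, my slide will read, "Agreement is better at equal FWHM, possibly because smoothing is weaker."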